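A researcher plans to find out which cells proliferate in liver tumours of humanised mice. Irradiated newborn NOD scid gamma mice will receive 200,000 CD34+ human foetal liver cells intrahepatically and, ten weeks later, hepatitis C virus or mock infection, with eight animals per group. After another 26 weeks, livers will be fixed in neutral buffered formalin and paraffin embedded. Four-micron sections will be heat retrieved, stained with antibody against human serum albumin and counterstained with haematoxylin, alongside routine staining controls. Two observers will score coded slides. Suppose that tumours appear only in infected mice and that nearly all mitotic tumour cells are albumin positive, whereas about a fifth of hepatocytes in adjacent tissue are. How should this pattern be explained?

The CD34+ fraction of foetal liver can contain hepatic progenitors as well as blood stem cells, so the graft can supply both human immune cells and hepatocyte-like cells. Hepatitis C virus does not efficiently infect ordinary mouse hepatocytes, making the human cells its plausible target.

The main concern is whether albumin staining identifies those cells. The antibody might recognise mouse albumin, but substantial cross-reaction should stain most adjacent hepatocytes, whereas four fifths are negative. Secreted human albumin might also enter mouse cells, but passive entry mainly affects damaged cells and is unlikely to label nearly every intact mitotic figure. Non-engrafted liver and a human-specific nuclear marker would check both possibilities.

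Fusion of graft cells with mouse hepatocytes could also produce human albumin. Such events are rare, and explaining the tumours would require hybrids to found nearly all of them. Species-specific DNA probes could exclude this, but direct descent from the graft is simpler.

The likeliest explanation is that the proliferating tumour cells are human, graft-derived cells of hepatocyte lineage, which have expanded within a mostly mouse liver. The adjacent fifth reflects local chimerism, while the near-uniform positivity in tumours fits outgrowth from that human minority. Their restriction to infected mice supports promotion by the virus, although the stain cannot distinguish direct viral effects from inflammation and regeneration, or show that the dividing cells are themselves infected.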